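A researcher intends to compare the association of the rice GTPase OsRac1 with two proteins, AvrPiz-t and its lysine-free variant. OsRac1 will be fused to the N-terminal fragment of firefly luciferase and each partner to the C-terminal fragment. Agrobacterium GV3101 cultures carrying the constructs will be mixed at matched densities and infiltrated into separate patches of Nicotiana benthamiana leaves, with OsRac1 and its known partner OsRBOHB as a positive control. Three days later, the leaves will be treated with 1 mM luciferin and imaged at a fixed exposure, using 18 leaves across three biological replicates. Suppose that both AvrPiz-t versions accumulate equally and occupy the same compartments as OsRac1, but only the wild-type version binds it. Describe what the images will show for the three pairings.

I start with the constructs, which Agrobacterium delivers into leaf cells. Delivery varies between patches, but matched densities and 18 leaves should even that out, and equal accumulation and shared location rule out the variant being degraded or misplaced.

Next, the luciferase halves must meet. Could they reassemble unaided, or stick to a test protein? Overexpression does produce some background, but these firefly fragments have little affinity for each other and associate reversibly. To erase the contrast, chance association would have to rival binding-driven complementation, which is unlikely. Both AvrPiz-t versions carry the same fragment at the same abundance, so their backgrounds should be similar.

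The restored enzyme then needs luciferin, ATP and oxygen, and its light must escape the leaf. Uneven wetting and absorption by pigments alter brightness, but neither should consistently favour one pairing on the same leaf.

I expect clear luminescence from OsRac1 with OsRBOHB, clear luminescence from OsRac1 with wild-type AvrPiz-t, and little or no signal above background from OsRac1 with the lysine-free variant. The two positive patches need not be equally bright, because output also depends on abundance and fusion geometry.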